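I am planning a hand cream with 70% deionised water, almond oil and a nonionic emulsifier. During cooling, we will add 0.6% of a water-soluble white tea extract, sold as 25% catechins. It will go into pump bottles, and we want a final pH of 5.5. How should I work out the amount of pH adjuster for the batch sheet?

You are adding a largely undescribed product to a system with little resistance to change. Suppliers control the advertised property, while others can vary enough to dominate the outcome. Pharmacologists see this with human serum, where differences in enzyme activity make one bottle far harsher on a nucleic acid drug than the next.

In your cream, three quarters of the extract is unaccounted for, and the water is unbuffered. Working from the weakly acidic catechins, you might prescribe little adjustment when the batch really needs base.

Commercial green tea extract at a similar aqueous concentration can take margarine's water to about pH 4.3, two or more units below the catechin estimate, possibly because of an acid stabiliser. For your extract that is only a suspicion, which a test of the whole powder will settle. Ask the supplier about acidulants and carriers. Dissolve your lot at 8.6 g/L in deionised water, read the pH and titrate to 5.5. Scale that amount to the batch, then confirm it in the cooled cream beside one made without extract.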